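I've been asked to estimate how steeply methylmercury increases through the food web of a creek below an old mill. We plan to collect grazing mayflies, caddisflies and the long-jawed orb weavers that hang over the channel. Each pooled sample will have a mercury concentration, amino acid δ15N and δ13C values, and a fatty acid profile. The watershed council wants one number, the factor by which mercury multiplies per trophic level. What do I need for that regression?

Ordinarily I would convert every glutamic acid minus phenylalanine δ15N difference (Glx−Phe) to trophic position at 7.64‰ per step, but that would probably put the orb weavers too low. These streamside spiders appear to add far less in their own step. If they are near the top in both position and mercury, I would squeeze the horizontal axis and exaggerate the magnification.

I'll therefore give their step its own term, at the working value of 1.89‰:

TP = 2 + (Glx−Phe − β − 1.89) / 7.64

That moves them about 0.75 of a level to the right. The insects keep TP = 1 + (Glx−Phe − β) / 7.64, so the shift won't cancel out of the slope.

Each taxon needs its own producer baseline, β = 3.4f − 8.4(1 − f), where f is the algal share of dietary protein. Once I've confirmed that the aquatic prey rely on algae, essential amino acid δ13C and fatty acids can supply f.

I'll propagate the errors, including a standard deviation of 1.39‰ on the spider step, regress log10 mercury on these positions, and give the council ten raised to the slope, with its interval.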